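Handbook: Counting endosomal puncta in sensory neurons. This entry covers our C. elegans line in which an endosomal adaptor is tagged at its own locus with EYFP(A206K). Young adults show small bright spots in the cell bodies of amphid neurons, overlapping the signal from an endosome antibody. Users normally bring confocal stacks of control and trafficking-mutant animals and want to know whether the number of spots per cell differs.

1. Check which fluorophore the strain carries. Unfused mNeonGreen can form foci in worm neurons even at single copy, so its puncta require a tag-only control and a fluorophore swap. This line already uses monomeric EYFP, the replacement that stays diffuse, at native expression and with marker agreement. Proceed with normal counting, without rebuilding it.

2. Use animals of the same age and identical, unsaturated acquisition settings, because brightness affects how many spots are detected.

3. Code the filenames so that knowledge of genotype cannot influence scoring.

4. Outline the same identified neurons in every animal and subtract local background, since cell types and mounts differ.

5. Apply one intensity threshold and one size range to all stacks. Count in three dimensions so that a spot spanning two slices is counted once.

6. Average the counts within each worm, because the animal is the independent unit.

7. Decode the files and report the difference between genotypes with a confidence interval, which shows how precisely it is known.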